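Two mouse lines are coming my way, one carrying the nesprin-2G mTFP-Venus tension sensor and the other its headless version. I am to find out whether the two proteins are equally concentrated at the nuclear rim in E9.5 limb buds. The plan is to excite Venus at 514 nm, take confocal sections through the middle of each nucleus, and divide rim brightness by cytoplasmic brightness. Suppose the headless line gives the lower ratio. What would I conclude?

These constructs ring a bell. In mouse limb bud, the full-length sensor has a shorter donor lifetime, and so more FRET, than its headless partner, which is the opposite of the usual order. That matters whenever someone turns FRET into tension and takes the headless value as zero force.

Does FRET enter my number at all? At 514 nm I excite Venus directly and leave mTFP essentially unexcited, so the donor has no energy to pass on. A stretched spring and a relaxed one give me the same Venus signal. Any extra transfer from crowded neighbours or favourably aligned fluorophores would also need an excited donor. Here the module is simply a fluorescent tag, and I am asking where it sits.

The ordinary intensity analysis is therefore right. I'll subtract background, measure the rim and adjacent cytoplasm, take their ratio for each cell, and average within embryos before comparing lines. If the headless ratio is lower, I'll report that the headless protein is less enriched at the nuclear envelope.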